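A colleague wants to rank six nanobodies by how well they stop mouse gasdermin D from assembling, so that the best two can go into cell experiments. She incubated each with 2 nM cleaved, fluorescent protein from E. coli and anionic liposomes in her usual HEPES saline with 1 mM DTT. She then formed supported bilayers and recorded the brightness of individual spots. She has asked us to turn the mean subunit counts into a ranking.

The ranking should wait. At nanomolar gasdermin D, 1 mM DTT suppresses stable membrane binding, so her means may describe only a remnant. TCEP and 2-mercaptoethanol do likewise. She should repeat without reductant and compare spots per area before sizes, since blocked protein may simply wash away. Before protecting its cysteines, she should test for S-acylation by hydroxylamine-dependent capture, because even E. coli protein can carry it. Laboratories report mixed results, so she should check the effect on nanobody-free samples with and without DTT.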